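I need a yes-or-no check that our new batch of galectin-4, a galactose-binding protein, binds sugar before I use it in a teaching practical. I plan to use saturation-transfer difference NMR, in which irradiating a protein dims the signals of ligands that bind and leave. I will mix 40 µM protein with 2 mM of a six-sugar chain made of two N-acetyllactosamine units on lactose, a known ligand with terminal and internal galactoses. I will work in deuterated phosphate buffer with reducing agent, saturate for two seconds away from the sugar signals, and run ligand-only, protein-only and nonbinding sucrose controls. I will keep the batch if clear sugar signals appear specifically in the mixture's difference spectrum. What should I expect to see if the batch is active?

Galectin-4 is about 36 kDa, large enough for saturation to spread efficiently through it in two seconds. With two binding domains, 40 µM protein supplies up to 80 µM sites, leaving the sugar in 25-fold excess. Galectins generally bind such chains with dissociation constants in the micromolar to high micromolar range. Even at 500 µM, 2 mM ligand would fill about 80% of the sites, so occupancy looks ample.

The sugar must also leave quickly enough to carry saturation into solution. If I take a fairly tight constant of 10 µM and a modest association rate of a million per molar per second, it departs ten times a second. Each site would then handle around twenty molecules during irradiation, and weaker binding would give more. Slow exchange is therefore unlikely to make a good batch look dead.

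Having terminal and internal galactoses raises the possibility that the chain bridges proteins and drags them out of solution. But the chain is short, two bulky domains would crowd each other on it, and excess ligand favors a separate sugar in each site. Binding at alternative positions would mainly redistribute intensity among overlapping peaks. That would complicate mapping the contacts, but your yes-or-no answer would be unaffected. The reducing agent meanwhile protects against oxidative loss of activity.

Could signals appear without recognition? Direct irradiation of the sugar, including its acetyl methyls, would show in the ligand-only sample. Protein background or bound lactose left from purification would show in the protein-only sample, and indiscriminate sticking should show with sucrose. Those routes are covered.

An active batch should very likely give clear difference signals at a subset of the sugar's positions, mostly between 3.4 and 4.2 ppm. Galactose H4, H5 and H6 should be prominent because that face packs against the binding site's tryptophan, and acetyl signals may appear near 2 ppm. The controls should show essentially no sugar response. Run it as planned and keep the batch on that result.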